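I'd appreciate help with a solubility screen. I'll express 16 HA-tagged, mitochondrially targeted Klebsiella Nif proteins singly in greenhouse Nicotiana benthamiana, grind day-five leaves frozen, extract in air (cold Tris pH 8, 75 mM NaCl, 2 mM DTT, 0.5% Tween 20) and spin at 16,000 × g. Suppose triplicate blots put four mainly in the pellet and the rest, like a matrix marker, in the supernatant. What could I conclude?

The main concern is whether air could make a protein that was soluble in the leaf aggregate during extraction. Cold, aerated buffer holds roughly 0.3–0.4 mM oxygen, far more than the probably micromolar or lower Nif protein, and 2 mM DTT reacts too slowly to remove it. Exposed nitrogenase clusters can decay in seconds to minutes, so they would not reliably survive.

To change the reading, however, most of a protein would have to be cluster-loaded at harvest, depend on that cluster for solubility, and form large aggregates before the spin ended. These proteins have spent days in illuminated, oxygen-producing leaves, where respiration offers incomplete protection, and each lacks its Nif assembly partners. The most sensitive are probably already largely cluster-free. Cluster loss also commonly leaves a soluble apoprotein. Perhaps half an hour in cold air is therefore unlikely to explain a mainly pelleted protein.

The other concern is that the detergent could run out, leaving proteins trapped in mitochondria. Tween 20 is mild, but 0.5% is about 4 mM, roughly seventy times its critical micelle concentration. Assuming five volumes of buffer, it supplies 25 mg per gram of leaf against roughly 5–10 mg of lipid. More decisively, the matrix marker is in the supernatant, so freezing, grinding and detergent have released the matrix. A short spin at 16,000 × g clears particles of roughly a thousand Svedbergs or more, whereas normal Nif oligomers sediment at around ten or less.

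The supported conclusion is that twelve proteins are mainly soluble and four mainly insoluble when expressed singly with this tag and targeting sequence and extracted in this buffer. The four most likely aggregate or associate with insoluble material in the leaf, making them candidates for construct redesign or partner co-expression. Solubility of the twelve does not itself establish import, correct folding or activity.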